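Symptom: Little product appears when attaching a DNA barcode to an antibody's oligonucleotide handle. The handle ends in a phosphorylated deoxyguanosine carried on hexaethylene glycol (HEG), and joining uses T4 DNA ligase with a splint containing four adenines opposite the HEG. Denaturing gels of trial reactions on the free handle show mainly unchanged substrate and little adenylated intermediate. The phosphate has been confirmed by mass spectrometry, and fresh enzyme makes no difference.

Likely cause: The unpaired adenines stack into a rod about 26 Å long, exceeding HEG's usual 19 Å reach. Overnight incubation compensates only partly.

Remedy: Redesign the splint with two thymidines opposite the HEG, since two bases fit its span. If four positions must remain, make them all thymidines, which are thought to loop out, and expect severalfold more product. Do not delete the spacer entirely, because that also cripples joining. These expectations come from a short model junction, so confirm them with a time course on your own handle.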